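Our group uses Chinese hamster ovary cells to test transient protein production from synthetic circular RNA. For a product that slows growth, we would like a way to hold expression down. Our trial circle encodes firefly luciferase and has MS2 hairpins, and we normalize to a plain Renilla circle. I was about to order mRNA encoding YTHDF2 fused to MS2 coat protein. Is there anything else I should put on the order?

Add coat protein fusions of CNOT7 and DCP1A, and test them first. Their links to deadenylation and decapping make them look irrelevant to circles, but tethering either can suppress output by around 90%. Expect less than half from YTHDF2, a rough guide drawn from plasmid-derived circles. Enzyme function predicts little here: inactive CNOT7 represses, while DCP2 may do nothing. Deliver capped, tailed effector mRNA, target and reference at 6:1:1. At 48 hours, divide firefly/Renilla by its value with a neutral fusion. Hamster cells need their own check, including a hairpin-free target.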